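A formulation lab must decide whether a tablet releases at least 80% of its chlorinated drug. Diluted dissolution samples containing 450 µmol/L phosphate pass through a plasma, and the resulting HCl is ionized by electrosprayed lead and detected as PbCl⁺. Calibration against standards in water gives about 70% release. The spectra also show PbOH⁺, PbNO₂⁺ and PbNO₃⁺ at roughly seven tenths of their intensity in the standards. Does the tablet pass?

**1. The usual correction divides by the fraction of reagent ions remaining. What is wrong with that here?**

It assumes that every lost reagent ion stops reacting. Phosphoric acid converts these ions to PbH₂PO₄⁺, which probably still ionizes HCl, although that reaction is only inferred. Expect chlorine response to fall about a third as much as the reagent ions. Dividing by 0.7 would wrongly suggest complete release.

**2. Why does lead tolerate phosphate?**

Ligand exchange depends on metal–ligand affinity as well as acid strength. Aqueous formation constants are a useful guide to this gas-phase preference: lead's first chloride constant has log K above 1 and exceeds its nitrate constant. An unselective metal such as barium lacks this tolerance.

**3. How should the lab reach its verdict?**

It should measure a fixed chlorine concentration in diluted medium and in water, subtract blanks, and take the response ratio, S. It should then divide the apparent release by S and confirm by spike recovery in real samples. If S is near 0.9, release is about 78%, just short of the limit, so replicate precision matters.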